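An electrophysiologist would assume that a real proton current must be sizeable and change direction at the predicted voltage. But I read that monocytic suppressor cells from mouse tumours have currents so tiny that electrical leak drags this voltage toward zero. The customary requirements would probably reject many sound recordings.

Likewise, FTMap judges drug pockets by counting clusters of simulated probes. Its cutoff, taken from soluble proteins, fails many real pockets in G protein-coupled receptors, probably because other sites compete for probes. Both rules demand something that a whole class of true cases lacks.

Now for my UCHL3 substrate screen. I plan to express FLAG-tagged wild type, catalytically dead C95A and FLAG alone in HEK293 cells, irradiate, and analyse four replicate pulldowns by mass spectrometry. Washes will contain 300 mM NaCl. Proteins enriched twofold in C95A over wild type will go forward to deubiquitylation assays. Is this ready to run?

I have an entrance requirement too, modelled on how a typical positive behaves, and anything that behaves otherwise will be gone before I test it. My ratio corresponds to the probe count, and substrates that the mutant binds poorly correspond to the receptor pockets. I would undercount substrates, and every survivor would seem to confirm that the trap works.

Neither parallel could tell me that here the signal can actually reverse. Wild-type UCHL3 pulls down Ku80, which it deubiquitylates in vitro, while C95A loses it, probably because free ubiquitin plugs the mutant's active site. The evidence is only qualitative blots, but a gentler enrichment cutoff wouldn't rescue such a protein.

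So I'll change the plan. I'll test each bait separately against FLAG alone, starting at twofold enrichment and a 5% false discovery rate, and keep hits from either. I'll also blot a pilot for ubiquitin, retaining the 8–17 kDa region. If strong mono- or di-ubiquitin bands appear only with C95A, the wild-type-only binders go into my assays first.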